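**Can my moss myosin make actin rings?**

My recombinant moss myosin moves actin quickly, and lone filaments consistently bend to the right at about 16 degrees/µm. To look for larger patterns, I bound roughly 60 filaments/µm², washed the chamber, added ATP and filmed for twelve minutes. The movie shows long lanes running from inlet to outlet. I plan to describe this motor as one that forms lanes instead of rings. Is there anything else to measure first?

**Best answer**

That description could blame the motor for something your loading caused. Even a good ring former can give only lanes on such a crowded surface. Perfusion sets up the lanes, and filaments have to peel away from them to make rings. Extra neighbours seem to prevent this escape. A longer movie might catch a few late rings, but your field could easily contain none.

Repeat the experiment at a quarter of that coverage, about 15 filaments/µm², where filaments are just starting to move together. Try 2.4 µM filamentous actin with a trace of labelled filaments, keeping your order of binding, washing and adding ATP. Verify the coverage by dividing labelled filaments per µm² by the labelled fraction.

Film for twenty minutes and judge the rings only after the first ten. Look for stationary ones turning the same way as your lone filaments. Your curvature suggests diameters of at least roughly 115/16, or 7 µm.

The best density is poorly established across motors, so test a little above and below before reporting a negative result.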